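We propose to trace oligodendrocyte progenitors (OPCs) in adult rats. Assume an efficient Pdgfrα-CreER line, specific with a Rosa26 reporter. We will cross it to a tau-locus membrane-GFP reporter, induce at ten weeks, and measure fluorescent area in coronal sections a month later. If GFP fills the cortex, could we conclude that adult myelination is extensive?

The proposal borrows its evidence of specificity from a different cross. Which cells become visible depends jointly on driver and reporter, so exchanging one reopens the question of their identity.

In mice, limited evidence shows that the efficient Kang Pdgfrα-CreER, although specific with Rosa26-YFP, labels the CNS diffusely with Tau-mGFP at 7 and 30 days, even after one tamoxifen dose. Neurons are a plausible, unproven source. Rats may differ, but you could be scoring unrelated processes as new myelin.

Please pilot both times with vehicle and Cre-negative controls, co-stain for PDGFRα, and require individually identifiable lineage cells. If that fails, follow the approach for mice. There, one traces with the weaker Rivers Pdgfrα-CreERT2, which marks some OPCs and their progeny, and confirms with Kang lacking Tau-mGFP, counting EdU-positive, CC1-positive new oligodendrocytes.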